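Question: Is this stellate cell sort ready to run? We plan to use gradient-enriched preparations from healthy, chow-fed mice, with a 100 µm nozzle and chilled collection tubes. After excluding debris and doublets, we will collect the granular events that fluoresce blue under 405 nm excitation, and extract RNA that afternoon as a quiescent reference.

Best answer: You are recognising droplet-filled cells by indirect optical signals, so it is fair to ask what else could give them. Such selection goes wrong when a spoiled population shares the marker and crowds the part of the plot being collected.

That happens with hypertrophied stellate cells from fatty, fibrotic liver. Their most granular green-fluorescent events mostly emerge opaque, probably damaged, and so that sort needs a side-scatter ceiling.

But that problem concerns the hypertrophied, green-bright population, and your mice are healthy. You are collecting quiescent cells, whose droplets fluoresce only blue, and blue fluorescence under violet excitation is the established way to sort them. Run it as written: remove debris and doublets, gate the blue population at 405 nm, do your usual purity check and extract the RNA.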